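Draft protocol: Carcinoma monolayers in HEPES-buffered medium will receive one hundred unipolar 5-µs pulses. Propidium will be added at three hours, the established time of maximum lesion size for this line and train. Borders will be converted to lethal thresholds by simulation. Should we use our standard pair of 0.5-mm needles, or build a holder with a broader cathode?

Comments: A final image can miss passing events, much as endpoint checks miss a macrophage dye's brief appearance in other mouse lung cells. In electroporation, cathode bubbles can distort the field during the train, and lesions can shrink overnight, probably through detachment and repopulation, inflating thresholds. Reports vary, so both merit checking where pulses are long or staining is late.

Neither applies here. Shrinkage requires waiting past the peak. Gas calls for a broader cathode at about 100 µs or longer, whereas identical thin needles serve at 10 µs or less.

1. Keep the standard needles and simulate them at 1 V.
2. Pulse to place the border 0.3–1 mm from the electrode.
3. Stain at three hours.
4. Multiply the applied voltage by the simulated field per volt at the anode-side border.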